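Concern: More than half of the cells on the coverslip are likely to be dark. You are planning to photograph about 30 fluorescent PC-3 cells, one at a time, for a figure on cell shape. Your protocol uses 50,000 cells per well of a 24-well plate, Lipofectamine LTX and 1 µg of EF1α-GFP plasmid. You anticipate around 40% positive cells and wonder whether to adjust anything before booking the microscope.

No fix is needed for this purpose. Dark cells are a problem when an experiment requires most of the culture to express the plasmid. In that event, PC-3 does better on one tenth of the DNA with the lipid left as it is, which gives about 70% positive. Your figure takes only 30 cells, however, and a well at 40% offers thousands to choose from. Keep the existing protocol, book the microscope for one or two days after transfection, and photograph the cells you need.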